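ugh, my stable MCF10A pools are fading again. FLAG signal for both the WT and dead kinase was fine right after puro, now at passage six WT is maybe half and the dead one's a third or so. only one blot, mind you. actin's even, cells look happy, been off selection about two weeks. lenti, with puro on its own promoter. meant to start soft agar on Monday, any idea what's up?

Most likely the transgene promoter is being silenced, or low expressers are taking over the pools. With puro on its own promoter, cells can stay resistant while losing your kinase, so reselection may not rescue it. The dead kinase could carry an extra growth cost, but half versus a third on one blot could easily be noise.

First, rerun early and current lysates on the same gel with a twofold dilution series, since comparing separate blots can exaggerate a drop. Meanwhile, put a spare dish back in your usual puro for three days. Substantial death means reselection may help, while survival with low FLAG means it won't. FLAG staining will show whether everything has dimmed or many cells are now negative.

If the drop is real, thaw the earliest vials now if you have them, keep them in puro, and plate within two or three passages. Go ahead Monday if WT and dead are comparable and most cells are positive. Otherwise I'd slip a week or retransduce, because fewer colonies with the dead kinase could just mean less protein. Save lysate on plating day, as the assay runs another two to three weeks.

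Since this keeps happening, move to EF1α driving kinase-IRES-puro so selection maintains expression, or a dox-inducible vector if the kinase slows growth. Freeze plenty straight after selection.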